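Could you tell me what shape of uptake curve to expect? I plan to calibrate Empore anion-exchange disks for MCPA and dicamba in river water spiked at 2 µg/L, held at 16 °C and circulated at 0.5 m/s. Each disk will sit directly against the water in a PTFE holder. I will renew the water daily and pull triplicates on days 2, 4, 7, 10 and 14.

Your last points depend on an exposed material remaining the same object throughout the series. In any time course, the longest exposures also belong to the most aged collectors, so if these deteriorate, the effects of time and damage become inseparable.

Here that means days 10 and 14. Under your conditions, bare disks start losing structural integrity after roughly a week, from a cause that remains unknown. Expect an early rise, probably some flattening, and then scattered values from heavily stained disks that are difficult even to handle. Cleaning up the extracts won't rescue them. You would lose the points that define the plateau, and a straight line forced through a flattening series would understate the sampling rate.

Use bare disks only for one- to four-day screening. For this calibration, cover each with a 0.2 µm polyethersulfone membrane, soaked overnight in methanol and rinsed. The curves may still bend, since covered disks can be halfway to equilibrium in six days. Fit M(t) = M∞(1 − exp(−kt)) for each herbicide, regress mass on time up to ln(2)/k, and divide that slope by the mean water concentration.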